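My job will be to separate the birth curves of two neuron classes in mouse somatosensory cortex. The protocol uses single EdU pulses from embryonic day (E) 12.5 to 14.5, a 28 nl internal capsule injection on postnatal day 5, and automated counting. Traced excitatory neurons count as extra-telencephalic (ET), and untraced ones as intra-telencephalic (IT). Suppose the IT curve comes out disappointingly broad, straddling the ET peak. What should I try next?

Before adding litters, I notice that one class is simply whatever remains after a treatment assumed to reach all of the other. When coverage is uneven, the remainder contains targets too, and the contrast fades. Fly researchers meet this when a death gene clears neurons by adulthood but leaves much of their material in place during development, possibly still guiding neighbors. Their supposedly emptied tissue is partly occupied.

My supposedly pure IT pool could be mixed as well. Which cells stray into it is a matter of anatomy: these small injections catch mainly E13.5 neurons and almost none born at E12.5. The latter show no callosal labeling either. They would give my IT curve a false early shoulder, perhaps reversing the apparent order, and more animals would only reproduce it.

Next, then, I'll give IT neurons their own label. Many send temporary axons across the corpus callosum, so I'll saturate the tract on day 5, before major pruning: 0.5% fluorescent cholera toxin B, two sites, roughly 460 nl apiece. On day 10 I'll rebuild the IT curve from tracer-positive cells in the opposite hemisphere, keeping neurons unlabeled by either route off that curve.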